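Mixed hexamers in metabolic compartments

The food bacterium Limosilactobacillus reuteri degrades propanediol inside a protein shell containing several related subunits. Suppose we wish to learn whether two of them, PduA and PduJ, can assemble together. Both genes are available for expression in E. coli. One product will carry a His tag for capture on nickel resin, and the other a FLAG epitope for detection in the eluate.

The natural first move is to append both tags to the C-termini and trust the resulting blot. However, such a blot reflects the constructs as well as the proteins. Synechocystis CcmK4, for example, seems to suffer proteolysis when tagged at its C-terminus, and its association with CcmK3 shows best with N-terminal His on CcmK4 and C-terminal FLAG on CcmK3. Same-end tags give less signal, for unknown reasons. This evidence is qualitative and supplies no rule for Pdu proteins.

Tag position should therefore be the first variable examined. Begin by expressing each subunit separately with a short tag at each end in turn, noting degradation and insolubility. Retain insoluble forms, which a partner may rescue. Next, co-express the four His/FLAG arrangements in parallel: N/N, N/C, C/N and C/C. This is the decisive step, since solitary expression cannot reveal how two constructs behave together. Include His-PduA with FLAG-PduA as a benchmark if PduA is the bait.

Adopt whichever arrangement yields plentiful, undegraded bait and the most partner. A blank lane is uninterpretable unless bait was recovered, and a positive lane does not prove incorporation into native shells.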